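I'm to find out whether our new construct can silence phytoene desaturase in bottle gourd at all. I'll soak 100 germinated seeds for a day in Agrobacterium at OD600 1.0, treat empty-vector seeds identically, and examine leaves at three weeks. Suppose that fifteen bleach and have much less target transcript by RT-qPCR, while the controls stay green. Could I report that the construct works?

This is a strong dose with no milder comparison, and overshooting an optimum can depress yield. Ketone labelling in natural organic matter does that, unexplained, when reagent is in great excess. Bottle gourd soaks do it too: 1.0 silences many fewer seedlings than 0.4, possibly through stress. It may well happen in my trays.

To mislead me, though, that loss would have to bear on my claim, as it would if I were estimating efficiency or interpreting a blank. I'm asked only whether silencing is possible. Losing potential successes can't cancel the confirmed ones, and the matched controls and transcript measurements exclude mere inoculation damage.

So I'll run it as written, with no density series. Given that result, I'll report that the construct can silence its target.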